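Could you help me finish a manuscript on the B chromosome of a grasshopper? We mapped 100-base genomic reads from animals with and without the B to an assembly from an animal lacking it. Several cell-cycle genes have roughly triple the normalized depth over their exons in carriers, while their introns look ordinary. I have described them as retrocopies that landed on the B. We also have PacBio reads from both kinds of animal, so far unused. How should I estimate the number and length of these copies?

Written up now, the paper could call complete genes retrocopies and greatly understate their length. If the B copies kept conserved exons while their introns diverged, short intronic reads would fail to align and give exactly your profile.

1. Count copies from exons alone. With R as the normalized carrier-to-noncarrier ratio, a single-copy diploid gene has about 2R − 2 extra copies, or four in your case. Make sure low noncarrier depth is not inflating R.

2. Map both PacBio sets with a genomic aligner. Carrier excess running through exons and introns, with far more variants in the introns, indicates a complete duplicate. Include those introns in its length.

3. In a separate pass, give candidate reads, including clipped and unmapped ones, to a splice-aware aligner such as GMAP. Direct exon-to-exon joins support a retrocopy. Standard genomic alignment can lose these reads, so finding no excess in step 2 does not exclude one.

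4. Confirm that each structure explains all the alignments and recurs in other carriers.

Describe unresolved genes as having amplified exons, and state both possible structures.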